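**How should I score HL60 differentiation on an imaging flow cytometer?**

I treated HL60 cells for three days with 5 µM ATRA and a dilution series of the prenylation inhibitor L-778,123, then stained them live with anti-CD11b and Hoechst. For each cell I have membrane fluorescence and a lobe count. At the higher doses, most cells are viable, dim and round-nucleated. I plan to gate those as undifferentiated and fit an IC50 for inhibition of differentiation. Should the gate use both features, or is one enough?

**Accepted answer**

Neither gate would measure differentiation. Under continuous L-778,123, HL60 cells can strongly induce granulocytic genes while showing little surface CD11b and almost no segmentation. Your antibody sees only protein delivered to the membrane, and vesicle traffic depends on prenylated proteins. The compound also suppresses lobulation, so your two features can agree on a block that isn't there.

Let mRNA decide, and confirm with a washout:

1. Plate untreated cells and ATRA plus vehicle. At each inhibitor dose, plate inhibitor alone and ATRA plus inhibitor.
2. Duplicate every ATRA well. At 24 hours, wash both agents out of the duplicates and add fresh medium. That pulse is enough at 5 µM ATRA. If you use less and the washed vehicle wells fail to differentiate, restore ATRA to all washed wells.
3. On Day 3, check viability and run RT-qPCR for ITGAM, ITGB2 and JAML, ideally with genes that ATRA represses or leaves alone.
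4. Verify that your reference is stable, since ribosomal gene expression and RNA per cell drop during differentiation. Calculate ΔCt = Ct(target) − Ct(reference), ΔΔCt = ΔCt(sample) − ΔCt(untreated), and fold change = 2^(−ΔΔCt).
5. Measure surface CD11b and respiratory burst in continuous and washed wells. Expect both to develop after washout even though nuclei stay round, so keep lobe count out of the gate.

The program is proceeding wherever the transcripts rise well above untreated and inhibitor-only levels and follow the ATRA control's pattern. Call a block only at doses where induction also fails in viable cells. There is no validated cutoff, so compare partial effects with the spread between independent runs. Keep both assays, because RNA cannot establish functional maturity and washout cannot exclude a reversible block.

This is known for one inhibitor in one line, and the trafficking explanation is inferred. You can still fit your curves, provided you label them as surface CD11b and lobulation.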